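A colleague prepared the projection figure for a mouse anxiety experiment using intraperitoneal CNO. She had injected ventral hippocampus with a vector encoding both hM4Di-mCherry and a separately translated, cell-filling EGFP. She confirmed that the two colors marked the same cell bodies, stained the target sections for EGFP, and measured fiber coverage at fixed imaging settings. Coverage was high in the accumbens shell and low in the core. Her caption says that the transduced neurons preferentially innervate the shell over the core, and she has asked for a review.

The first thing to establish with a figure like this is which molecule made the axons visible. When the map comes from a tag fused to the receptor, a pale region may contain plenty of axons that carry too little receptor to detect. Systemic CNO can still reduce their output by acting at the cell bodies, so such a map can make a manipulation look more selective than it was.

Her measurements came from EGFP. It is made as its own protein and spreads through axons regardless of where hM4Di is delivered, and she has shown that it marks the receptor-expressing population. The presence of a fusion protein in the same neurons does not compromise that map. Low coverage in the core can be taken in the usual way, as sparse innervation by these cells.

The caption makes an anatomical claim that her measurements support, and no additional tracing cohort is needed. She should name EGFP as the stained marker in the legend and submit the figure as planned.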